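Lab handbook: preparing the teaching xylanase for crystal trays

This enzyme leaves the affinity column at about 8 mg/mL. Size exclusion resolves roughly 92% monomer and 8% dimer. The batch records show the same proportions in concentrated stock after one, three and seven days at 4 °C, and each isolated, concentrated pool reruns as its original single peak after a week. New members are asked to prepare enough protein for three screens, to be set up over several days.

Use the monomer peak and screen it in the ordinary way. Holding protein back to gain dimer, then separating it just before setup, helps when the two forms slowly interconvert. Here the proportions stay constant for a week and neither pool regenerates the other. Waiting would supply no extra dimer, and there is no re-equilibration to outrun.

1. Equilibrate the column in fresh, filtered buffer. Use the same recipe for each batch, because this buffer enters every drop.
2. Spin the sample and load it when convenient. Spinning removes particles that could block the column, and a small load volume preserves resolution.
3. Pool the centre of the monomer peak and omit the valley. This gives a uniform sample containing most of the protein. Save the dimer separately in case a small extra screen is wanted later.
4. Check the pool on a denaturing gel, since contaminants or clipped protein of similar size can hide within one peak.
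5. Concentrate to about 10 mg/mL if solubility allows, spin again, and measure the concentration. A known starting value makes hits easier to repeat.
6. Keep the week's working stock at 4 °C and set the three screens as time permits. The records show that its oligomeric state holds for this long, so it needs no new column run before each session.
7. Flash-freeze the surplus in small aliquots. This limits degradation during longer storage and avoids repeated thawing.
8. Record the batch, concentration, temperature and date on each tray so that others can reproduce it. Inspect trays regularly and keep them for months, because some crystals appear late.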